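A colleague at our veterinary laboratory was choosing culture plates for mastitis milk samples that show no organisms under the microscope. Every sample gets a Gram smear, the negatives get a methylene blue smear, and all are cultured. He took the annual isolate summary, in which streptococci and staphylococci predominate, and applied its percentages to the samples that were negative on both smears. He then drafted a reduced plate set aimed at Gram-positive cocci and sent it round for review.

The plate set should wait, because the annual percentages largely describe organisms that microscopy finds. A group that is sparse in milk or hard to distinguish from the background can be uncommon overall and still lead among samples missed twice. The second stain may also help some groups much more than others.

Please return to the original bench readings and link them to the cultures. For each group, keeping coliforms and yeasts separate from cocci, tally those seen on Gram (G), those first seen with methylene blue (B), and those seen on neither (M). B/(B+M) shows how well the second smear recovers that group, and M/(G+B+M) shows how often it escapes altogether. Dividing its M by the total M gives the percentage that should guide the choice of plates. If the client herds change, weight each escape rate by the new prevalence and rescale to 100%.

Yeasts can dominate the equivalent blood cultures, but I would not assume that ranking for milk. Add earlier years if the counts are too small to separate the leading groups.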